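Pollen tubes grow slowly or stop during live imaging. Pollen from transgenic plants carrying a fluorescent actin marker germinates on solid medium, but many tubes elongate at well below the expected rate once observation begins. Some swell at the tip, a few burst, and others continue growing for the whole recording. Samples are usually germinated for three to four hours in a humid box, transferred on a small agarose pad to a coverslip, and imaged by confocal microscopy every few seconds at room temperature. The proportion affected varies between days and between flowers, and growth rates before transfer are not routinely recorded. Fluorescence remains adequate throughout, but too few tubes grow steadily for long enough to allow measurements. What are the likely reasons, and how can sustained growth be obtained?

The likeliest cause is the transfer. Pollen tubes are very sensitive to mechanical and osmotic shocks, and swelling and bursting fit both. Germinate them where they will be imaged, in a glass-bottomed dish with a thin layer of medium in about 1% low-melting agarose. Keep the lid on with wet tissue inside, avoid compression, and allow 20 minutes to settle on the stage at the germination temperature (about 22°C for Arabidopsis).

Next comes light damage, which can occur well before bleaching. Lower the laser power, take single planes every 5 to 10 seconds, or use a spinning disc.

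Strong expression of actin markers also inhibits growth, so choose dim tubes and compare independent lines with wild type. Variation between days and flowers suggests pollen quality or medium contributes too. Pool newly opened flowers from healthy plants, make fresh medium with the pH checked, and start imaging earlier, at about two hours.

To separate these, measure growth for ten minutes in brightfield before transfer, after transfer, and then with the laser on, including wild type. Slowing after transfer implicates handling, and slowing only with the laser implicates light. Poor growth from the outset points to the marker if wild type is fine, and otherwise to pollen or medium.

Thereafter, record a brief baseline for every tube and apply a preset growth threshold.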